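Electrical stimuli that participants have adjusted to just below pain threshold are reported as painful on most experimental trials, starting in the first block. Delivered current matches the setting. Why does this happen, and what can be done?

The likeliest reason is that people set the level while controlling the stimulus, then receive it without that control. Self-delivered, predictable shocks generally feel weaker, while waiting for one adds anxiety and attention. A level just below threshold leaves no margin for this shift, especially as threshold is only the point where about half of stimuli hurt.

The fix is to calibrate under task conditions. After a few familiarisation pulses, have the computer run two interleaved staircases with the task's cues and timing. For nonpainful stimuli, start at about 70 to 80% of that threshold, checking that it is still clearly felt. Then give 10 to 20 practice trials, lowering the current by about 10% and repeating if more than one or two hurt. If you keep self-adjustment for speed, aim well below threshold and run the same check. The margin needs piloting, as the shift can outweigh both a slightly lower target and a shorter pulse train.

Next, consider whether the stimuli really match. Longer pulses, trains or shorter gaps hurt more at the same current, so compare the waveforms and keep the same stimulator and electrodes in place throughout. The question may also have changed: people can accept a pricking sensation during adjustment, yet call it painful when the task asks about pain. Use identical wording and a scale with a marked pain threshold and room for nonpainful sensations. Gradual sensitisation is less likely with such an early onset, though interleaved painful trials may contribute.

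To separate these, give a few people the same stimulus in alternating self-triggered and unpredictably timed blocks, using one rating scale. If only the unpredictable ones hurt, control and predictability explain it. If both hurt, look at the stimulus settings and wording.

If the level remains unreliable, add a fixed warning cue where the design allows, or use a multiple of detection threshold, commonly two to three times, and verify that it is painless. Recheck between blocks, but don't count on habituation or repeated self-adjustment to remove the bias. Track current, ratings and proportion painful by block: if current and ratings rise together, recalibration may be overshooting. Avoid describing the data already collected as nonpainful stimulation.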